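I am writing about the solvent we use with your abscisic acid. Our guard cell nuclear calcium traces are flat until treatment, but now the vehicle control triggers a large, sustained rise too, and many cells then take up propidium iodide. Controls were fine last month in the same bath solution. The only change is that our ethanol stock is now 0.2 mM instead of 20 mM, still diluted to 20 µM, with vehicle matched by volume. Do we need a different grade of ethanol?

No, the problem is the amount of ethanol. Diluting a 20 mM stock to 20 µM is 1:1000, giving 0.1% ethanol, whereas your 0.2 mM stock needs 1:10, giving 10%. That is enough to damage membranes, which explains both the sustained calcium rise and the propidium iodide uptake in your volume-matched control.

Go back to a 20 mM stock, which is 5.3 mg of abscisic acid (free acid) per mL of ethanol, and add 1 µL per mL of bath. Store it in tightly capped aliquots at −20 °C, protected from light. If the weaker stock was meant to make pipetting easier, dilute the 20 mM stock 1:100 in bath solution on the day. You can use that 0.2 mM intermediate at 1:10 and still end up with 0.1% ethanol. Prepare the vehicle the same way.

Rinse the chamber and any tubing, then test 0.1% ethanol on a fresh sample. The traces should be flat again and the nuclei should exclude propidium iodide, although cell wall staining is normal. Set aside all recordings made with 10% ethanol, including the hormone-treated ones, because subtracting the vehicle response cannot correct for injured cells.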